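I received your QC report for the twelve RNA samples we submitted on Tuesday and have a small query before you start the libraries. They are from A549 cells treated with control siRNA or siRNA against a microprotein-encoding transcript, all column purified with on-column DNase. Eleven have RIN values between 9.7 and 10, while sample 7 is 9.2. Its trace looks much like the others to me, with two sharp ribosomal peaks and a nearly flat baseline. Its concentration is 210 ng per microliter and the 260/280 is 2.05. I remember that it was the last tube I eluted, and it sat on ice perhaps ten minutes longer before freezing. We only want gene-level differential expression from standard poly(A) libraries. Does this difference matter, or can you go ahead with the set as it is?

The difference doesn't matter, and we can go ahead with all twelve as they are. A RIN of 9.2 indicates excellent RNA, comfortably above the 7 or 8 usually required for standard poly(A) libraries. Two sharp ribosomal peaks and a nearly flat baseline are just what we want to see, the 260/280 is right for clean RNA, and 210 ng per microliter gives us enough input in a few microliters.

The extra ten minutes on ice is unlikely to be responsible, since purified RNA is stable there for much longer. Scores at the top of the scale can shift by a few tenths with small differences in loading or baseline, even when the same tube is run twice. I wouldn't expect a gap this size to affect gene-level differential expression, so there is no need to re-extract sample 7 or include RIN in your statistical model.

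We'll prepare the libraries in one batch from equal amounts of RNA, and you can treat sample 7 like any other replicate in the analysis. If the transfections were done on different days, note that in your sample sheet, because accounting for it can make the knockdown effects easier to detect. Keep any leftover RNA at minus 80 °C for qPCR follow-up of your hits.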